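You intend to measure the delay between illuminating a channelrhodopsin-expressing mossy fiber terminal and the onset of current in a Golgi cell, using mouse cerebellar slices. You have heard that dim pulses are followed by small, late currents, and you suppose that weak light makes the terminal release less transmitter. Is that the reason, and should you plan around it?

**1. Is reduced release responsible?**

Possibly, but nobody has established that. Spontaneous currents counted on failed trials could also explain it.

**2. Does it matter for timing?**

Yes. Near threshold, currents lag by around 7 ms, versus 1–2 ms at higher energy. Raise each terminal's energy until amplitude plateaus.

**3. What should you verify?**

Because labs get different results, alternate lightless, threshold and plateau sweeps, scoring each over 10–15 ms. Late events exceeding the lightless rate are evoked, while those matching it count as background and call for a narrower window. Report the delay from plateau responses.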